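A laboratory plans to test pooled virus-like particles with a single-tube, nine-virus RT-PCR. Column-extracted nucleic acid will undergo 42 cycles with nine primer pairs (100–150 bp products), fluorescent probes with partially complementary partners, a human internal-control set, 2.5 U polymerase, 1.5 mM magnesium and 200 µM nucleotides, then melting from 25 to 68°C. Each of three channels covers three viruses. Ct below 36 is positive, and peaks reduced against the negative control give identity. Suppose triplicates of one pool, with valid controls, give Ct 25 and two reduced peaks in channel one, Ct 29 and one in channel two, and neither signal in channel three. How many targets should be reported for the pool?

Let's follow one target RNA through the tube. Lysis strips its coat and inactivates nucleases, the column holds it through the washes, and reverse transcriptase copies it into cDNA. In each cycle, polymerase then cleaves the probes bound to its copies. By the melt, fewer intact probes remain to pair with their partners, so that peak shrinks. Cleavage is permanent, so the record survives cooling and waiting, while probes for absent viruses keep their peaks.

Could our molecule find that its neighbours have used up the supplies? If we assume roughly 200 nM of a 125 bp product, each amplicon takes about 50 µM of nucleotide, from 800 µM total at the usual 200 µM each. Three viral products and the control would use roughly a quarter. Polymerase can become limiting near plateau, but that mainly threatens a trace target trailing far behind an abundant one. Our channels cross only four cycles apart, roughly a sixteenfold difference, and the later one still consumes enough probe to reduce its peak. The internal control also amplifies. To hide a fourth target, competition would have to erase its signal in all three replicates while sparing these others, and nothing here suggests that.

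We might also wonder whether one Ct can stand for two viruses in channel one. Both probes release the same dye, so their fluorescence adds into one curve, and only the melt separates them. A general loss of fluorescence would lower all three peaks, whereas we see two reduced and the third preserved.

We should report three targets: the two viruses assigned to the reduced peaks in channel one, and the one assigned to the reduced peak in channel two. The other six, including all three in channel three, are not detected. Ct 25 belongs to channel one as a whole and does not quantify either virus separately.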